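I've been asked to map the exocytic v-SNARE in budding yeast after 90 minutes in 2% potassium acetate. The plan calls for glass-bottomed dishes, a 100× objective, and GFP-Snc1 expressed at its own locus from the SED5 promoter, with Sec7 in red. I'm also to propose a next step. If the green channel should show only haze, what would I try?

My instinct would be to add GFP copies. But that keeps the assumption that one member of a pair speaks for both. Proteins that cover for each other can still look quite different under stress, so haze from one says little about the other.

That applies here. In acetate, fewer than 5% of cells keep even faint foci of low-level GFP-Snc1, and tandem GFP doesn't help. I'd spend a round of strain building and still report, wrongly, that the v-SNARE had left its compartments.

So I'll change paralog. Nobody knows why, but Snc2, with one N-terminal GFP and the same promoter, stays bright on a few enlarged trans-Golgi puncta. Sec7 would need validating, since starvation can release peripheral proteins, so I'll use membrane-embedded Drs2-3×mCherry. I'll look for four to six Drs2 puncta in growing cells and one to three after starvation, then confirm overlap with Snc2.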